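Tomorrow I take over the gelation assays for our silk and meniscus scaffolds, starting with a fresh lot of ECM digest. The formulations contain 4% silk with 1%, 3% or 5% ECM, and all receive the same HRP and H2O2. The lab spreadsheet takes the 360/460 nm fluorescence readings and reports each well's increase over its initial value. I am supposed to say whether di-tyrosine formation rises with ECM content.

I should run ECM alone at all three concentrations, with both HRP and peroxide, and zero those curves where their early decline ends. The reaction can drain ECM's background fluorescence for some ten minutes, and stronger peroxide drains more. Our spreadsheet would count that against crosslinking, and omitting peroxide from a control would not expose it.

Plain silk and HRP-free ECM drift wells also belong on the plate. I will measure on either side of peroxide addition, then every two minutes.

The existing formula can stay for silk and blends, using the post-addition baseline if dilution is appreciable. ECM needs two new columns: the gain after its averaged minimum, F(t) − F(tmin), and the drop, F(0) − F(tmin). Each blend then gets plotted against silk gain plus matching ECM gain, since additivity is uncertain.

A trend that changes when I add the drops to the blend plateaus remains unresolved. Little is known about variation between lots, so I will let this one set tmin, and keep the old calculation if it never dips.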